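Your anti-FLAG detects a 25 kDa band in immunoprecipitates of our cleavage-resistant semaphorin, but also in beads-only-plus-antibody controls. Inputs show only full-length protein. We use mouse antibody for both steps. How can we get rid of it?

That band is almost certainly the light chain of your IP antibody, picked up by the anti-mouse secondary. Its presence in the control without lysate means it isn't a semaphorin fragment, and your inputs agree.

The simplest fix is to blot with a directly conjugated anti-FLAG, either HRP or fluorescent, so no secondary is needed. A rabbit anti-FLAG with an anti-rabbit secondary cross-adsorbed against mouse IgG works well too. To keep your current primary, use an Fc-specific anti-mouse secondary, which leaves the 50 kDa heavy chain visible, or one that recognises only native IgG, such as TrueBlot, with fully reduced and boiled samples. Avoid light-chain-specific secondaries, which would detect exactly this band.

You can also keep most of the antibody out of the sample. Use covalently coupled anti-FLAG resin and elute with 150 micrograms per ml 3xFLAG peptide for 30 minutes at 4 °C. Move the eluate to a fresh tube before adding reducing buffer, since boiling even coupled beads releases light chain.

For a quick confirmation, probe a fresh blot of the control with secondary alone, and the band should still appear. If it survives the switch to a conjugated primary, suspect protein G shed from the beads, if you use them, which peptide elution also avoids. Should a real cleavage product be expected near 25 kDa, run wild type alongside to show that you can now detect it.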